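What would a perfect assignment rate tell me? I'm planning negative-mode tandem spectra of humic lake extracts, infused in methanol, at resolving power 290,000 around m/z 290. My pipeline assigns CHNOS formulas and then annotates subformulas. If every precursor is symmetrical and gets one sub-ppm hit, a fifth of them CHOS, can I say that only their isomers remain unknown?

Best answer: You'd be taking a good fit on one axis as proof of uniform contents. Differences smaller than a method's resolution disappear into the expected result. A long PCR product can look correct on a gel yet assemble badly, probably because its ends are slightly short.

Your blind spot spans about 1 mDa, so you could undercount compositions and overrate the sulfur fraction.

Beyond isomers, those peaks may contain ions with phosphorus, chlorine or fluorine, particularly the CHOS ones. Export the data before the subformula step deletes the evidence. Compare measured precursor-minus-product masses with reference losses covering those elements, trying ±0.2 mDa first. Wherever supposedly impossible losses keep beating decoys, mark the peak as possibly mixed and rerun its assignment with those elements allowed.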